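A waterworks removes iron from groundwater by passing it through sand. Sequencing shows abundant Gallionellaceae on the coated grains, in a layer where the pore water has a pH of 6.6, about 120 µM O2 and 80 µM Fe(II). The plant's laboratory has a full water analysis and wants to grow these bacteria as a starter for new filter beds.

The customary culture is a semisolid overlay on FeS, but its growth band receives far less oxygen and iron than this filter provides, and the agarose may feed heterotrophs. It better suits populations living below about 25 µM O2. Simply switching to liquid creates another problem: cells sink with their oxides onto the FeS, where oxygen is almost absent.

The remedy is to give them somewhere else to land. Set 1–2 mL of medium with 0.5% agarose in a 10 mL tube. Mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. Set 0.5–0.8 mL against one side at 45°, leaving a shelf of base uncovered. Add 4 mL of liquid medium matching the plant's major ions, pH and alkalinity, and keep air above it.

Before inoculating, follow O2 and Fe(II) at the shelf in sterile tubes for two weeks, varying plug size or liquid depth to approach the pore-water values. Experience with this design comes mostly from one spring, so compare the resulting culture with the sand community by sequencing.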